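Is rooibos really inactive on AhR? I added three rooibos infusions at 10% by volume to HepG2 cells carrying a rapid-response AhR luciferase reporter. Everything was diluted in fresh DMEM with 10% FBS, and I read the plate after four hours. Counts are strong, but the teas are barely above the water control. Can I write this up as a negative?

Best answer: Not yet, because your control may already be induced. Even dark-stored DMEM can raise AhR reporter output a few hundredfold over phosphate-buffered saline (PBS), and FBS cancels an unpredictable share, from a third to nearly all.

Remove the medium, rinse, and expose for four hours to 10% tea or water in warm calcium- and magnesium-free PBS. Divide tea by water readings. Repeat in pure adult human serum and report both, since rankings can reverse between fluids. Evidence is limited, so compare your own water controls in all three fluids.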